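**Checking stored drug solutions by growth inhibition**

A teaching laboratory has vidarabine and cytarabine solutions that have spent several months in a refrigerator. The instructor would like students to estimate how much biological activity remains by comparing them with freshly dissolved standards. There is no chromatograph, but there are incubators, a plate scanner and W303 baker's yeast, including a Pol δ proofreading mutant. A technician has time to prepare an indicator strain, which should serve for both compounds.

An indicator can report on a nucleoside drug only if it converts that drug to its active form. Ordinary yeast adds the first phosphate to vidarabine and cytarabine so inefficiently that fresh and spoiled solutions may both look inactive. Installing a transporter and one broad-specificity kinase is tempting, but entry is already adequate on suitable medium, and deoxycytidine kinase is a relatively poor activator of vidarabine.

Build the indicator with **human adenosine kinase (ADK) and human deoxycytidine kinase (DCK)** instead. Their known substrate preferences assign ADK to vidarabine and DCK to cytarabine. A single insert at LEU2 can carry ADK with the TEF1 promoter and CYC1 terminator, and DCK with the ADH1 promoter and terminator. Introduce it into the proofreading mutant and its parent, correct any ade2 or ura3 defect separately, and confirm comparable amounts of both proteins by blotting.

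Next, prepare defined agar lacking thiamine, adenine, uracil and leucine. Keep to this recipe, since the cells' own uptake may not be adequate on rich agar.

Calibrate with fresh drug, extending a concentration series above and below 10–20 μM. That range is only a guide, being drawn from strains that also have a foreign transporter and thymidine kinase. Spot threefold dilutions of the indicator, the engineered parent and a kinase-free control, and scan for five days. Find the range in which the indicator is inhibited while the others grow.

Finally, test stored and fresh solutions side by side. Relative activity is the fresh concentration divided by the nominal stored concentration that gives equal inhibition. Needing twice as much stored solution implies that about half the activity remains.

The precision of this application is not established, so check it with known dilutions of the standard. Consider the transporter hENT1 only if fresh drug acts weakly although both kinases are present.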